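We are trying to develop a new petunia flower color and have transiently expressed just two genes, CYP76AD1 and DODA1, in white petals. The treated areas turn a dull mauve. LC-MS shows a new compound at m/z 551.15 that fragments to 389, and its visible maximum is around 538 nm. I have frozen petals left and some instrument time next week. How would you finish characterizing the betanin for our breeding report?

Leave the pigment unnamed for now, because betanin, isobetanin and gomphrenin I all fit those measurements. You supplied no glucosyltransferase, so a petal enzyme chose the sugar's position. In Nicotiana benthamiana, limited evidence points to gomphrenin I as the main betacyanin from these two genes, probably through glucosylation at position 6 instead of 5. Petunia may behave differently, so test for both.

Most importantly, get gomphrenin I, which can be isolated from Gomphrena globosa flowers, as well as betanin. Beetroot extract will also locate isobetanin.

Extract your ground, frozen petals on ice in 50% methanol with 1 mM ascorbic acid and 0.5% formic acid, at 10 microliters per milligram. Start with a 20-minute C18 gradient from 2% to 22% acetonitrile in 0.1% aqueous formic acid, adjusting until the standards separate. Name your peak by retention time and confirm it with separate spikes, looking for growth without splitting.

Check several flowers and harvest days alongside untreated petals. Petals also given a 5-O-glucosyltransferase provide a betanin control, and that is the construct to use if you want betanin itself.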